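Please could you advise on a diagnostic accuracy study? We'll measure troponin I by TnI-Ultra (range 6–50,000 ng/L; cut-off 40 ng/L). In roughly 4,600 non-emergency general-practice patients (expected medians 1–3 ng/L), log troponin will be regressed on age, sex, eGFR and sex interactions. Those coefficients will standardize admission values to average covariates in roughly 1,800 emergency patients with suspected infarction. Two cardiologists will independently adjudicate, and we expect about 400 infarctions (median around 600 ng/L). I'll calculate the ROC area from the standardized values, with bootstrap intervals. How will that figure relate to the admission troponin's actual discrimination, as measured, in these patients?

The standardized ROC area should be very close to that of measured troponin. Age, sex and kidney function also predict infarction, so could adjusting for them strip out real signal? It removes a little, but these corrections will typically be roughly twofold or less, while the median infarction value is fifteen times the cut-off and probably tens of times the typical non-infarction value. Few infarction and non-infarction pairs will swap rank. Most general-practice results will also fall below the assay's range, which probably flattens the coefficients and shrinks the correction further. Expect essentially the same discrimination, within roughly 0.01–0.02, so your figure will fairly represent admission troponin's performance in these patients.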